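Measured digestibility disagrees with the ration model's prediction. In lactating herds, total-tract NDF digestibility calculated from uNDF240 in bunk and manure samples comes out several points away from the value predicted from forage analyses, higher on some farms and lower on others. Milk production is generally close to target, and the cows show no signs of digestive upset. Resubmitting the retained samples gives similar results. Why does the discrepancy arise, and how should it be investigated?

The likeliest cause is sampling error, added to ordinary prediction error. Resubmitting retained samples tests the laboratory but repeats any error made at collection. With diet uNDF240 near 10% of DM, a half-point error moves NDF digestibility by about three points. Manure timing can contribute too, because fecal uNDF240 cycles daily. On a dry TMR fed once each morning, digestibility tends to read low just after feeding and high about 12 hours later, though silage or repeated feeding may shift that pattern. Misses in both directions with normal production suggest the cows are fine.

Start by sampling two high and two low farms afresh, on three separate days each. Composite about ten TMR grabs along the bunk at delivery, and fresh manure from 15 to 20 cows in that pen, spread around the clock. To check timing, keep a separate manure composite from the usual visit hour. Dry and grind each composite before splitting it. Use one laboratory and wet chemistry, with NDF and uNDF240 both ash-corrected.

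If the gaps shrink or change sign, sampling was responsible, and averaging several collections is the fix. Change the visit hour too if it consistently reads high or low. If the gaps persist, check whether the cows eat the diet modeled. Compare TMR analysis with the formulation, and sieve fresh feed and refusals for sorting. Update the forage analyses and correct for refusals as needed.

Any remaining gap probably reflects what the model captures poorly, since high intake, fine particles and fermentable starch all lower fiber digestion. Rerun it with actual intake, starch and byproduct fiber values. If a farm's offset still holds, use its measured average as the baseline, and avoid reformulating over two or three points.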